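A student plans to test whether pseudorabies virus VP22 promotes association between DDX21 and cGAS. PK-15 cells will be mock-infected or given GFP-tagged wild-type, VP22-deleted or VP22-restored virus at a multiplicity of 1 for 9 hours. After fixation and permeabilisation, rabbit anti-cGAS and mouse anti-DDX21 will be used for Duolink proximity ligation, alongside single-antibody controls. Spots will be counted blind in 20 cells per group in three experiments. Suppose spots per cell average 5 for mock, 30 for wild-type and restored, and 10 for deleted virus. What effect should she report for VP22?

A misleading result could arise upstream of the staining. If the deletion virus produced less DNA, cGAS might be less engaged, and neither the restored virus nor single-antibody controls would reveal why. However, the increase over mock falls from 25 spots to 5, so a proportional explanation needs roughly fivefold less stimulus. Pseudorabies VP22 is largely dispensable for replication in cultured cells, making such a deficit at matched multiplicity and nine hours unlikely. Viral genome measurements would be useful corroboration.

A multiplicity of 1 also leaves roughly 37% of cells initially uninfected. This dilutes all infected groups similarly, and GFP identifies infected cells. Chance selection across 60 cells per group would hardly produce this difference together with full restoration.

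She should report that VP22 promotes DDX21–cGAS association, measured as proximity, in infected PK-15 cells. The signal is threefold higher with VP22 than without it, at 30 versus 10 spots per cell, and restoration returns it to the wild-type level. Deletion removes about 80% of the infection-induced increase over mock. The assay places the proteins within roughly 40 nm, but does not establish direct binding or that VP22 itself bridges them.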